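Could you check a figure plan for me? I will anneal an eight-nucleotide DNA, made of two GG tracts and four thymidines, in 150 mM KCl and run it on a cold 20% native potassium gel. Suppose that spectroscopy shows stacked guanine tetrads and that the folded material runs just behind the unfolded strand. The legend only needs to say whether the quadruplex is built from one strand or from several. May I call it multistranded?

Yes, and the guanine count decides it. Each tetrad takes four guanines, so the smallest stack takes eight. Your strand supplies four, which means that at least two strands must come together.

A band just behind unfolded DNA is misleading when the strand could build the whole core by itself. Certain DNAs with four GG tracts, such as the one with thymidine loops of three, two and three nucleotides, are mostly monomeric in dilute solution and still migrate among multimers on cold potassium gels. Those need NMR or melting evidence before anyone counts their strands. Your molecule has no one-stranded quadruplex available to it, whatever sets its speed through the gel, so such measurements would add nothing to this legend.

Run the gel as planned, with the unfolded control in the neighboring lane and a duplex ladder for reference. Cite the spectroscopy as evidence for the tetrads, mention that each strand carries only four guanines, and label the band as a multistranded quadruplex.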